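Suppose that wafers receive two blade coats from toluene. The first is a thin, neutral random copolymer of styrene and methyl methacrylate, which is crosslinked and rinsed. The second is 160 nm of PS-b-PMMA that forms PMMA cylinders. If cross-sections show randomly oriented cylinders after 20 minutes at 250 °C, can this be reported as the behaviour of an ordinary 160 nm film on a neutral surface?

Model answer: Successive deposition raises the question of whether a film acts as one body or as separate layers. Two coats of a block copolymer can finish in a different orientation from one coat of the same total thickness, probably because each develops domains before the chains mix across the boundary. That requires two layers capable of forming domains.

Here there is only one. The random copolymer has no long blocks to separate, and crosslinking fixes it in place as the neutral surface. All the block copolymer arrives in one pass, so there is no coating boundary within it.

The straightforward reading therefore holds. Report that this polymer forms randomly oriented cylinders as a single 160 nm coat on a neutral underlayer, and give the annealing time and temperature with the cross-sections.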